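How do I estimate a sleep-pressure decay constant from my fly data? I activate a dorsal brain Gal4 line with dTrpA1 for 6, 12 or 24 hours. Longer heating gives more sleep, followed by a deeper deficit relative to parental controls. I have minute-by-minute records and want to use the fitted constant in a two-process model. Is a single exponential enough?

Normally you would fit deficit against induced sleep, but that assumes one causes the other. Your driver may also activate ventral nerve cord neurons that independently cause the deficit, and longer heating would stimulate those longer too. Before fitting, rerun with and without tsh-Gal80, checking by imaging that it clears the cord and spares your target. Calculate baseline-corrected differences from matched controls for heating and recovery separately, and test whether Gal80 changes each. If comparable induction survives without the deficit, your constant would not measure pressure decay. If both survive, fit the Gal80 data provisionally.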